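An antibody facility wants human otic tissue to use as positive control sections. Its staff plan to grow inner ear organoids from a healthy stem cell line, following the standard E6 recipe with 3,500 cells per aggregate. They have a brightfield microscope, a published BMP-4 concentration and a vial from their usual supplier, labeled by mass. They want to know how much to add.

Tissue responds to mass multiplied by potency. Potency reportedly differs up to sixteenfold among preparations, so a published concentration cannot fix the response. Stronger signaling makes the day 3 outer epithelium thinner, so thickness reveals the effective dose. It follows that staff should titrate from 0 to 20 ng/mL, average three thickness readings on about ten aggregates per dose, and take the dose nearest 36 µm (SD about 6 µm), the thickness associated with otic induction. Because findings elsewhere are mixed, they should verify otic markers around day 21.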